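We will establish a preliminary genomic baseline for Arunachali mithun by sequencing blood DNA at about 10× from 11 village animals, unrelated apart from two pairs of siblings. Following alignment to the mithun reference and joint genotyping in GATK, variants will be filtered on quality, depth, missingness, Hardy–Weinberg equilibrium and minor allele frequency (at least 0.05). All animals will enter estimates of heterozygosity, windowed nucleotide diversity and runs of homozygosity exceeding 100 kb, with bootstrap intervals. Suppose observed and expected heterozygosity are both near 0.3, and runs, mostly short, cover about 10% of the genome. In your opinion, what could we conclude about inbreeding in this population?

Eleven animals give 22 chromosome copies, so the frequency cutoff removes singletons (1/22 is 0.045). An ordinary frequency spectrum filtered this way gives heterozygosity of roughly 0.3 per SNP, so I wouldn't call that value high diversity. The agreement between observed and expected is more informative. The Hardy–Weinberg filter has too little power here to manufacture it, and small-sample bias and two sibling pairs shift it by only a few percent.

Could the runs be artefacts? At 10×, a few percent of heterozygotes may be missed, and dropping singletons removes roughly another tenth. However, an ordinary 100 kb stretch should contain roughly a hundred heterozygous sites, so those losses won't empty it. False heterozygotes can split long runs, so I would allow a few per window and check that the length distribution holds.

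At roughly 1 cM per Mb, runs of 100 kb to 1 Mb reflect ancestors about 50–500 generations back, whereas close-kin mating typically leaves runs of 10 Mb or more.

I would conclude that these animals show little evidence of recent close inbreeding, with moderate background autozygosity of about 10%, mostly from older shared ancestry or small historical population size. That is a reasonable preliminary baseline for the sampled villages, though the percentage depends on the run threshold and may not represent all Arunachali mithun.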